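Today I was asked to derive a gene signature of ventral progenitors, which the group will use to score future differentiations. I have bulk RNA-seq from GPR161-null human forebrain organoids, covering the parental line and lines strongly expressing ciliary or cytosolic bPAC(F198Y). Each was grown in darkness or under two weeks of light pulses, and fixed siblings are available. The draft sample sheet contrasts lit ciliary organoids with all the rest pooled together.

My signature depends on the ventral pool really being ventral. Chronically lit cytosolic bPAC also dorsalises this mutant, so pooling those samples would dilute the contrast and hide useful genes.

I will use parental samples as the ventral reference, contrasting lit parents with each lit bPAC line separately and keeping genes higher in the parent both times. Dark bPAC samples stay out of the reference because they may have residual activity. Since support for the cytosolic effect is still limited, I will confirm my labels with NKX2.1 and NKX2.2 staining of siblings.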